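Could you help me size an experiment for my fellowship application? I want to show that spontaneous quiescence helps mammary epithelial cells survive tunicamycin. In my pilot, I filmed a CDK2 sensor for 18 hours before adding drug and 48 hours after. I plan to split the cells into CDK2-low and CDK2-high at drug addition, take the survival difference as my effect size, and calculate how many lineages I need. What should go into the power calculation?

Get the effect size from three groups. Follow your sensor through treatment, separating lineages that began quiescent, became quiescent or kept cycling. Your CDK2-high group probably contains many that withdrew and survived. If half withdraw and are fully protected, your gap halves, roughly quadrupling the apparent sample requirement.

Power the quiescent-versus-still-cycling contrast, allowing for how few may keep cycling. Assign states after most withdrawals and count only later deaths, so early casualties don't exaggerate it. Also budget for wild-type and p21-knockout cultures, each with drug and vehicle, to test whether losing spontaneous quiescence worsens survival.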